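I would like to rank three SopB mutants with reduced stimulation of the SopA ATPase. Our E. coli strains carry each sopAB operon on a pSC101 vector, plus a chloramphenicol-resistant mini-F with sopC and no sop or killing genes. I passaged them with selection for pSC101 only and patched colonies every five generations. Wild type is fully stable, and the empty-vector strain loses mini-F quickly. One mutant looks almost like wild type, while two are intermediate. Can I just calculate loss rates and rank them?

Yes, calculate the rates and rank the mutants from the counts you have. A nearly normal loss rate can be misleading when the partition genes are expressed beside their centromere, because that arrangement can hide substantial defects even with a constitutive promoter. Your operon is on a separate low-copy plasmid from sopC, so that source of masking is absent. Your two controls also show that the assay has a usable range.

1. For each culture and time point, divide the number of chloramphenicol-resistant colonies by the number patched to obtain F.
2. Confirm the elapsed generations, n, from your dilutions and viable counts.
3. Work out loss per generation as L = 1 − (Fₙ/F₀)^(1/n). Use early samples for rapidly losing strains, while plenty of colonies still carry the plasmid. At 5% loss, half the carriers are gone in roughly fourteen generations.
4. Estimate uncertainty from independent cultures. If you found no plasmid-free colonies for a strain, give an upper bound, or score more colonies before forming a ratio.
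5. Order the mutants by L(mutant)/L(wild type), and show the empty-vector rate as the ceiling. Treat alleles that you cannot distinguish as tied.
6. Graph loss against the biochemical deficit, which is wild-type stimulation divided by mutant stimulation.
7. Before attributing the differences to ATPase stimulation, make the usual checks that protein levels and copy numbers are comparable and that each mutant still binds DNA, binds SopA and self-associates.

You can describe the nearly stable mutant as the least impaired of the three under these conditions, provided that its uncertainty separates it from the others. State the plasmid arrangement when you report the ranking. These rates do not estimate loss of the natural plasmid, and any claim about that would need the alleles at their native locus. The ranking itself requires no new constructs.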